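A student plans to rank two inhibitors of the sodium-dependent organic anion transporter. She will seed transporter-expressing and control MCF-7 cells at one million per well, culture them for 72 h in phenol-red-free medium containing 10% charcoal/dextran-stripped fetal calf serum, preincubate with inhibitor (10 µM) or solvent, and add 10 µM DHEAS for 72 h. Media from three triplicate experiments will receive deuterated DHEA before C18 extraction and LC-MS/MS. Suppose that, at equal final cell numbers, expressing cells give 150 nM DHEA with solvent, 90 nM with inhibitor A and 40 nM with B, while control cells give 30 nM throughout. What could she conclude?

Let's follow the steroid. DHEAS enters through the transporter, sulfatase converts it to DHEA, and DHEA diffuses into the medium. Only about 1.5% of the input appears as DHEA, so substrate depletion is unlikely to matter. The deuterated standard then corrects for extraction losses and ion suppression.

Could the DHEA come from elsewhere? Stripped serum at 10% should contribute roughly a nanomolar or less, far below our differences of 50 nM or more. Slight DHEA contamination of the DHEAS could contribute to the 30 nM background, but both lines receive the same medium. Neither source explains an inhibitor-sensitive excess confined to expressing cells, so we can subtract the control value.

Could DHEA be lost along the way? Some stays in cells or becomes androstenediol and other steroids, so we measure net accumulation. Reversing the ranking would require a large, compound-specific change in that handling or in sulfatase activity. The unchanged control values give no hint of this, although they cannot exclude it if their DHEA is mostly background. With equal cell numbers, reduced uptake remains the likeliest explanation.

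After subtraction, we have 120 nM with solvent, 60 nM with A and 10 nM with B. She can conclude that B is the more effective inhibitor at 10 µM, reducing transporter-dependent DHEA formation by about 92%, against 50% for A. Those percentages describe this 72-hour assay, and transport IC50 values would require short uptake measurements across several concentrations.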